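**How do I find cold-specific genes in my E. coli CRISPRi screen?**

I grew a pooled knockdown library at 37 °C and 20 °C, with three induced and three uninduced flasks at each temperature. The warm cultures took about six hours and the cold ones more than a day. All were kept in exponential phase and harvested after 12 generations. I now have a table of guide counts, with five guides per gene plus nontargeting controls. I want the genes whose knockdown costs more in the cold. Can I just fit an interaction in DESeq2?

**Best answer**

Yes. The thing to check in a comparison like this is how many generations each arm went through. When those differ, log2 fold changes may fail to grow in proportion, so even dividing by generations can create false condition-specific hits. That is when you would consider aligning estimated strain doublings with cyclic LOESS. Your arms took different amounts of time, but both completed 12 generations, so the ordinary analysis applies.

1. Drop guides that are poorly covered in the uninduced flasks. Keep those that are scarce only after induction, since that depletion is your signal.
2. Give DESeq2 the raw counts for all twelve samples. Code temperature with 37 °C as the reference, and induction with uninduced as the reference.
3. Estimate size factors, for which your nontargeting guides can serve as `controlGenes`, and check that replicates cluster together.
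4. Fit `~ temperature * induction`. The interaction is the induced-versus-uninduced log2 fold change at 20 °C minus the one at 37 °C.
5. Test that coefficient against an effect threshold, such as `lfcThreshold=1` with adjusted P below 0.05. This asks for more than a twofold difference in depletion over the whole screen. Negative values mean the knockdown costs more in the cold.
6. Plot the cold fold changes against the warm ones and locate your hits. Favor genes with several guides that agree. Set aside guides that fell to nearly zero reads at both temperatures, because their counts cannot show which defect is worse.
7. Build individual knockdown strains for the leading candidates and measure their growth rates at both temperatures.

Leave the counts as they are going into the model. There is no generation gap to correct, and forcing the arms into agreement could erase a real, widespread effect of cold.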